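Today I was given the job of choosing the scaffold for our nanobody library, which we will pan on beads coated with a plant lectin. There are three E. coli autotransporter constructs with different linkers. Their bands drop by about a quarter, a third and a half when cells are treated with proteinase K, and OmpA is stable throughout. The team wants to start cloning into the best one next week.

Ordinarily I would pick the biggest drop, but that might select the leakiest envelope, and beads cannot capture internal nanobodies. Protease entering stressed cells can remove about half the soluble periplasmic protein with little effect on OmpA. Since damage varies by construct, I will measure SurA in each one's own mock and digested samples and compare treated/mock ratios. A scaffold qualifies only if its fusion is depleted clearly beyond its SurA and surface staining of unpermeabilized cells confirms display. Library cloning waits until I know which ones pass.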